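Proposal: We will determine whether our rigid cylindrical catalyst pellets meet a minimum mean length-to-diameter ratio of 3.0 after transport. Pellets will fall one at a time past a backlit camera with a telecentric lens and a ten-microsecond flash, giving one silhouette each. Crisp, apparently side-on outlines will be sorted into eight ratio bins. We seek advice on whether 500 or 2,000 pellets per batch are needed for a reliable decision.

Review: Motion blur is the natural worry with falling objects, but your flash is brief enough to freeze them. More important for sample size is that each object is seen once, in whatever orientation it happens to have. A line angled out of the image plane projects shorter than it is, and an isolated outline gives little warning. Replication reduces scatter but leaves such a bias untouched.

Here the pellet's axis can tip while its apparent diameter stays constant. At 25 degrees, an axial ratio of 3.2 projects to about 2.9, so a sound batch could be blamed for breakage. There is a complication, though: the end faces of a stubby cylinder add to its silhouette, and can make its overall outline longer at modest tilts. The net error depends on how your software defines length, and has to be checked.

Please settle this before choosing between 500 and 2,000, since looking side-on in one image does not establish that a pellet is side-on. Record a burst as each one tumbles, and measure the frame in which its axis is most nearly perpendicular to the line of sight, with the end faces seen edge-on. On a subsample, compare that with the first acceptable frame and with calipers, reporting the signed difference and the fraction changing bins. Then calculate sample size from the spread of the best-frame values. If bursts are impossible, use broader bins and report the bias that the calipers indicate.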